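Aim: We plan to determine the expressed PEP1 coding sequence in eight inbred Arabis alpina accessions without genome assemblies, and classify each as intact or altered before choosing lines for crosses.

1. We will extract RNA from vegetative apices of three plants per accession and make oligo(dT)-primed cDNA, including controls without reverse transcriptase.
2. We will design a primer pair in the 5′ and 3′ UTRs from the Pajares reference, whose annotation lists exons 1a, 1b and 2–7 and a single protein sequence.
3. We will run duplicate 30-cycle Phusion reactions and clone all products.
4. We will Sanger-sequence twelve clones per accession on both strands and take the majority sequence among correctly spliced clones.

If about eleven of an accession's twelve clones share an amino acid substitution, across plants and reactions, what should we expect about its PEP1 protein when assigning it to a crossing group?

Eleven matching clones from separate plants and reactions would convince me that the substitution is real. Phusion or reverse transcriptase errors should not recur at one position like that, reading both strands deals with miscalls, and the controls and spliced junctions exclude genomic DNA. Inbreeding also makes a second allele unlikely.

What I am less sure of is that one allele means one protein. The annotation lists exons 1a and 1b, which suggests alternative first exons, possibly from a tandem duplication. PEP1 is an FLC-type MADS-box gene, so its first coding exon supplies the DNA-binding domain. If two copies each splice onto exons 2 to 7 and encode identical amino acids in Pajares, the annotation would show a single protein even though there are two sources of it. In another accession, one copy could be mutated while the other remains intact. Without assemblies, I cannot even assume that all eight have the same arrangement.

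That changes how I read the clone count. The 5′ primer may match only one first exon or amplify it preferentially, and the two transcripts may differ in abundance anyway. Repeating the PCR on more plants would reproduce either bias. The twelfth clone could thus represent a real, intact transcript that the majority rule discards. Even twelve out of twelve would not settle it, since a transcript making up a tenth of the product would be missed about 28% of the time. A modest amount of normal PEP1 might still repress flowering and confound the crosses.

The position of the change is what separates the cases. In shared exons 2 to 7, I would confidently expect it in all full-length PEP1, although a substitution need not destroy function. In the first exon, I would expect an altered protein with a substantial chance of intact protein alongside it. I am fairly sure of this risk, though I cannot tell which accessions it affects.

I would therefore classify shared-exon substitutions as altered in sequence, but leave an accession with a first-exon substitution unassigned until transcripts from 1a and 1b have been amplified and sequenced separately. If it expresses both versions, it belongs in a mixed group.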